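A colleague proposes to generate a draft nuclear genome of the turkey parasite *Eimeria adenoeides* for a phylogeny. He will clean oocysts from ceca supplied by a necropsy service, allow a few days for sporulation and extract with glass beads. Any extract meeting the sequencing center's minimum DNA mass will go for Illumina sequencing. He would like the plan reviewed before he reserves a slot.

What stands out is that these oocysts will be only days out of the ceca. In Guelph strain *E. tenella*, such material can meet a mass requirement easily while providing roughly 90% less nuclear depth than it would at five weeks. The turkey species may behave similarly and should be checked.

The reason is only partly understood. Genome replication can account for gains during sporulation. For the larger, later gain, decay of residual bird and bacterial DNA is one hypothesis. Another is that older oocysts rupture more easily, in which case better lysis might save much of the delay. Neither is established, and the next step is the same under both.

He should bleach one of two matched sporulated aliquots, then wash, bead-beat and extract each. Single-copy nuclear qPCR counts, multiplied by genome mass (approximately 0.06 pg, borrowing the *E. tenella* value), give parasite mass to compare with the total. Success with bleach would not reveal the mechanism, because bleach also modifies the wall.

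If either extract is predominantly parasite, he should proceed that way. Failing that, he should agitate the batch in 2% w/v potassium dichromate at 21 °C for about five weeks and measure again.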